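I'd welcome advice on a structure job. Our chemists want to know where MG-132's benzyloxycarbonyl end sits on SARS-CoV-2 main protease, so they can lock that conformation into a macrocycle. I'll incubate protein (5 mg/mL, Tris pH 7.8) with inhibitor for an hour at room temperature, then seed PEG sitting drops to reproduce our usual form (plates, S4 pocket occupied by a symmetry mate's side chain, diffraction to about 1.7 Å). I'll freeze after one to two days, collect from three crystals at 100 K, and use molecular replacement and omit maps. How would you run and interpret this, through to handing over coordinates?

Your map will show where the inhibitor sits, on average, in that particular lattice, so consider what space the lattice leaves it. With MG-132's aldehyde bonded to Cys145, its three leucines take P1 to P3, putting the benzyloxycarbonyl (Cbz) group at P4. The pocket it would be expected to explore is S4, which your symmetry mate already fills.

Packing is often a minor worry, but here it competes directly with the group you care about. The cap is flexible, and roughly one or two kcal/mol could rearrange it, well within the reach of a crystal contact. Preincubation won't protect the solution pose, because the cap can move while the warhead stays attached, and seeding selects for the blocked form. If the cap won't move, you may instead get poor growth or a different form.

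Most likely you will see convincing density for the warhead and leucines, with Cbz either disordered or diverted against the neighbour. Even if that pose were barely populated in solution, it could give a clean 1.7 Å omit map in all three crystals. Omit maps test model bias, and the three crystals share the same packing.

I would therefore screen the complex without those seeds, looking for a form with S4 and its surrounding loops free of contacts, and use the usual plates only for the covalent linkage and P1 to P3. Solve with a ligand-free model, build Cbz last, and inspect symmetry mates within about 4–5 Å of it in every copy. Agreement between unobstructed copies in different packing environments would support a design pose, while disorder in an open site would suggest there is no single pose. Hand over coordinates with maps, symmetry neighbours and uncertain atoms flagged. If you only obtain the usual form, tell the chemists not to base the macrocycle on its Cbz position.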